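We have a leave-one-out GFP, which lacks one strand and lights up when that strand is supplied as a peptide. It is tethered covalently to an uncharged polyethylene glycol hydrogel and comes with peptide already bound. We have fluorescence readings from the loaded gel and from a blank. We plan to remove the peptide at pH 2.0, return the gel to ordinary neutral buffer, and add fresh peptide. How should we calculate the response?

Each reading is background plus signal from occupied pockets, so fresh peptide adds signal only where pockets are empty and accessible. On a positive scaffold such as Ultrabithorax, negative residues around emptied pockets appear to stick to the support, and stripping and refolding then need 1.0–1.25 M NaCl. Polyethylene glycol is uncharged, so that attraction is absent. Go ahead with your ordinary buffers. Subtract the blank from all readings, and then calculate response = (signal with fresh peptide − signal without it) / original loaded signal, using identically stripped gels.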